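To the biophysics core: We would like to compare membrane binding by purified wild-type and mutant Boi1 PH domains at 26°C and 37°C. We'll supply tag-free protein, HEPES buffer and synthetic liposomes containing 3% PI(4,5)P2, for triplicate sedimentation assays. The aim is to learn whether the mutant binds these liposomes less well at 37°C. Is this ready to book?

Reply: Testing at one high temperature can hide a defect if the system reacts to heat by compensating. That takes machinery able to mount a response.

Living yeast has it. Several full-length boi1 mutants fail at 35°C and recover at 37°C, possibly because the cells make more PI(4,5)P2, which is why growth screens for them belong at 35°C.

Your tubes contain no cells or lipid kinases, so nothing can add lipid or mount any other cellular response. Binding at 37°C will reflect the protein and the membrane you supplied. We'll book both temperatures as requested and report the bound fraction for each protein in triplicate.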